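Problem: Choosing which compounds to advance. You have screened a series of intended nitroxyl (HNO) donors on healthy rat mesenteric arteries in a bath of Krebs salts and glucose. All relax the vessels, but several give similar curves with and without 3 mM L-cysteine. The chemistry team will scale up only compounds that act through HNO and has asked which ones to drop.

Retest with about 26 µM EDTA in the buffer throughout before dropping anything. In these arteries, cysteine can leave a real HNO donor almost unaffected unless a chelator is present, so your screen could discard exactly what you want. Neither a short incubation nor success in diabetic vessels protects against this.

Run Angeli's salt alongside the candidates, pairing each control curve with one begun five minutes after 3 mM cysteine. The benefit of EDTA is known for just one donor in this tissue, so let that control confirm your conditions. Tabulate ΔpEC50 (control minus cysteine) and the change in maximum, both with confidence intervals. Score either a rightward shift or a reduced maximum as inhibition, then decide as follows.

- If the candidate and Angeli's salt are both inhibited, advance it provisionally. Seek independent confirmation of HNO, because cysteine can inhibit sulfide donors too.
- If only Angeli's salt is inhibited, lower the candidate's priority, since extracellular HNO is unlikely to explain its action.
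- If neither is inhibited, fix the assay before selecting compounds.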